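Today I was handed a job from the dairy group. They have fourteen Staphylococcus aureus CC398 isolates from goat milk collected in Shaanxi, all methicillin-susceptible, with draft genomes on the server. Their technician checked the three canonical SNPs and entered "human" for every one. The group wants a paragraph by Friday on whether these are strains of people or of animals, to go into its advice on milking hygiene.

I need to consider what that entry actually excludes. It rules out the classic livestock clade, but China has another animal-adapted lineage, containing pig MRSA and many susceptible isolates, that gets the same "human" label. I cannot point to the milkers yet.

My first task is therefore to collect Chinese animal genomes, susceptible ones included. I will add local worker and patient genomes and international references, mask recombination, and build a core-genome tree. Then I will overlay hosts, resistance genes, scn, chp and sak.

If the milk isolates sit securely in the regional animal clade with an incomplete or absent immune evasion cluster, I will call them regional livestock. Finding tet(L), especially with erm(B) and aac(6')-aph(2''), would strengthen that call, and lacking tet(M) would not weaken it. If they sit among human isolates and retain immune evasion genes, I will call them human-associated. Otherwise they stay unresolved.

I have little evidence that pig farm markers carry over to goats, so I will request current goat and hospital isolates to check them.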